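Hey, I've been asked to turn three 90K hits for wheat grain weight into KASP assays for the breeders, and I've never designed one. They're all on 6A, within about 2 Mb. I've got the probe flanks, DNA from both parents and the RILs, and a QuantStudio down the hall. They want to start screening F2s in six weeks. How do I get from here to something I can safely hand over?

Six weeks is enough if you order primers this week. The main trap is amplifying 6B and 6D along with 6A.

- Week 1: Check CerealsDB for existing assays and run the flanks through PolyMarker. Each assay needs two allele-specific primers with the standard FAM and HEX tails, plus a 6A-specific common primer. Order two designs per SNP where possible, as desalted oligos, and master mix with the right ROX level for your QuantStudio.
- Weeks 2 to 3: Test the parents, water controls and heterozygotes (F1 DNA or a 1:1 parental mix). Make the primer mix 12 µM for each allele primer and 30 µM common, and use 0.14 µl per 10 µl reaction with 20 to 50 ng DNA.
- Weeks 4 to 5: Run about 90 RILs, expecting near-perfect agreement with their 90K calls, then try the breeders' own extracts.

Run 94°C for 15 minutes, ten cycles of 94°C for 20 seconds and 61°C falling to 55°C for 60 seconds, then 26 cycles annealing at 55°C. Read at 30°C, adding three cycles if the signal is weak.

If heterozygotes crowd a homozygote cluster, move the common primer or substitute a linked SNP. If one parent won't amplify despite good DNA, check its unfiltered 90K data for a run of no-calls nearby, as it may lack the segment even though your hits called cleanly. Two good assays will cover 2 Mb.

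Hand over primers, protocol, cluster plots, control DNA and the dye marking each favourable allele. Test the breeders' parents early, since the SNPs may not segregate or track the QTL in other crosses.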